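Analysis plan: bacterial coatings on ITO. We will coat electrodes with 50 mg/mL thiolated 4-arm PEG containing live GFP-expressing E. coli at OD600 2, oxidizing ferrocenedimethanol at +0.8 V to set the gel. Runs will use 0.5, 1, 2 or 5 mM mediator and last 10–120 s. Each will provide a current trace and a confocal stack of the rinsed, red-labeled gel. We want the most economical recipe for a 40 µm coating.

We will integrate each trace, Q = ∫I dt, and plot thickness and cell count against Q separately for each concentration. A pooled fit would wrongly assume that equal charge makes equal gel. Live cells probably reduce the oxidized mediator, so delivery must outpace this loss before extra time helps. Below roughly 2 mM, we expect charge to accumulate with little growth, although that boundary needs confirming here. Any concentration whose thickness stays near zero as charge rises will be rejected. We will choose one safely above the boundary, provisionally 5 mM, and only then adjust duration to reach 40 µm.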